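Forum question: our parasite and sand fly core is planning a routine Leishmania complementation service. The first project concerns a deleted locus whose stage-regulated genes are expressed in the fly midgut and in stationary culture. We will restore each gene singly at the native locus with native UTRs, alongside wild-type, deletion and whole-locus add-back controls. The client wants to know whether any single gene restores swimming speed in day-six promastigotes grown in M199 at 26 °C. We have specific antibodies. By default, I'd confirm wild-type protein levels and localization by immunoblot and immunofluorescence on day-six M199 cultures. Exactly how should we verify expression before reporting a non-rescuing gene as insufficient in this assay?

Your negative result would mean that a gene's product was present in the right amount and place, yet the cells still swam like the deletion. So the question is whether anything in the procedure could make your default check misleading on that point.

Integration usually brings in a resistance cassette and its processing signals, which can alter neighbouring transcript maturation. That matters in Leishmania, where regulation is largely post-transcriptional, and native UTRs alone don't guarantee native output. However, you are measuring the protein itself, so any resulting shortfall or excess will show on the blot. There is no tag to disturb function, and the deletion line reveals any background from fixation or antibody binding.

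M199 also does more than support growth, since its depletion helps drive differentiation, and it does not reproduce the midgut's signals. A construct could therefore express properly in culture and fail in the fly. But your client is asking about swimming in day-six M199 cultures, exactly where you will check expression, so dissecting flies would add nothing to this claim.

Transfection, drug selection and passage could themselves alter motility or differentiation. The whole-locus add-back goes through the same kind of handling, and its rescue shows that the defect remains reversible afterwards. Finally, a protein might be unstable or mislocalized without a partner from the locus. Your two checks would reveal that, and the line would not qualify as having normal expression.

I see no remaining risk that calls for extra verification. Go ahead with immunoblotting, normalized to a loading control, and immunofluorescence on the day-six cultures used for swimming measurements, alongside your planned controls. Where level and localization match wild type and the whole locus rescues, report the non-rescuing gene as insufficient on its own to restore swimming speed under these conditions.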